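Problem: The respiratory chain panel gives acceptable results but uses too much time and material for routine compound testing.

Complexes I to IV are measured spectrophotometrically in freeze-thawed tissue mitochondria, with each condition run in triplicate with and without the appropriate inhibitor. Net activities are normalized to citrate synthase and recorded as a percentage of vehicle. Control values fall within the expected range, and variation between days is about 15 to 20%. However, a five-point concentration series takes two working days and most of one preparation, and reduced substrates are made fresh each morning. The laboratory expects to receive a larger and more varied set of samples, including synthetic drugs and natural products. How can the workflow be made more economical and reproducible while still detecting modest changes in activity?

Move to a two-stage screen in 96-well plates, reserving full concentration series for hits.

1. Pool mitochondria and store single-use aliquots at -80 °C. Measure citrate synthase once per pool, since normalizing every condition adds noise.
2. Freeze single-use reduced cytochrome c and acidified decylubiquinol at -80 °C, checking reduction before use. Make NADH fresh.
3. Screen at 10 and 50 µM in triplicate 200 µL reactions. Linked I+III and II+III assays plus IV save work, but keep individual assays where modest effects matter, since linked rates can mask them.
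4. Include six to eight vehicle wells and a reference inhibitor per plate, aiming for variation below 10%. Normalizing within plates removes most daily drift.
5. Run mitochondria-free blanks to catch colored or reducing compounds.
6. Confirm changes above about 20% with five doses, inhibitor pairs and three independent preparations. Plot total and inhibitor-insensitive rates beside net activity, since a redox-active compound can mimic complex III inhibition by raising the background while the total holds steady.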